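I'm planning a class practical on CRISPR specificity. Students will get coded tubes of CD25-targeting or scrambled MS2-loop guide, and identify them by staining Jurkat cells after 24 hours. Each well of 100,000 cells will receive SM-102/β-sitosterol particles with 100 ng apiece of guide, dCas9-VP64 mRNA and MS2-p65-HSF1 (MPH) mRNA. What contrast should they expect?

Best answer: You're asking them to tell a working part from a broken one with everything expressed at high levels. Abundance often blurs that distinction. In tobacco leaves, immune receptors with faulty signalling domains can pass for normal when overexpressed with their partner, perhaps because sheer numbers compensate.

Your broken part is the scrambled guide, and what can cover for it is MPH, though not necessarily by that mechanism. Despite having no DNA-binding domain, MPH in excess can activate a promoter without a targeting guide. CD25 might therefore rise in both wells, possibly leaving them too similar to decode. The class could leave believing that guide sequence hardly matters.

Try 80 ng dCas9-VP64, just 0.6 ng MPH and 100 ng guide. That should give up to roughly 30% positive cells over very little background. Before teaching, package MPH separately and test zero and 0.1 to 100 ng with both guides, keeping everything else constant. Give the students the lowest dose that delivers nearly the greatest contrast while the scrambled wells still resemble untreated cells.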